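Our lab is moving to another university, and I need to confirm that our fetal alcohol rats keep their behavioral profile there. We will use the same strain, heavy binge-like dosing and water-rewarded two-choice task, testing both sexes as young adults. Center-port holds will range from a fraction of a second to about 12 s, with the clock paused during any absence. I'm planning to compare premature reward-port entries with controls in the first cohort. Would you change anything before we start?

An entries-only check could persuade you that the move had erased a phenotype that is still there. On this task, exposed rats show no clear increase in premature entries. What rises is leaving the center port and coming back before the cue, by around a third to a half in both sexes once holds exceed 4 s.

Write both behaviors into your confirmation criteria as main outcomes. From the timestamps, count a hold break only if the rat returns without visiting a reward port. Remove the correction trials after errors, calculate each measure per trial, and use a common rule for extreme values. Commit now to examining holds under and over 4 s separately. Don't let the verdict rest on short holds within one sex, where the difference is harder to detect.

Compare against controls bred at the new site, with litter in the model, and report both effects with confidence intervals. If long holds show the expected excess, record the hold-break difference as confirmed and proceed, even if entries look alike.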